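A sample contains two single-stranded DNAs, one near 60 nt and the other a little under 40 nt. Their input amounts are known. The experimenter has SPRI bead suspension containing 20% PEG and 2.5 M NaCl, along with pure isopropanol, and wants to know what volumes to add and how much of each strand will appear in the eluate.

Only bound DNA reaches the eluate, so each strand's output is its input multiplied by a recovery fraction, r. Using one fraction for both fails because binding depends steeply on length. At 7.5% PEG, r reaches one-half near 39% isopropanol for 58 nt, 48% for 37 nt and 53% for 30 nt.

The output ratio therefore equals the input ratio times r(long)/r(short). At 41%, these fractions are roughly 0.8 for 58 nt and 0.1 for 37 nt, enriching the longer strand seven- or eightfold. Choose about 41% to separate them, or at least 51% to keep both.

The volumes follow from holding PEG constant. Beads must occupy 7.5/20 = 0.375 of the total volume V, and isopropanol at Q percent occupies Q/100. The sample volume X fills the remainder, giving V = X/(0.625 − Q/100). Add 0.375V of beads and QV/100 of isopropanol.

These recoveries rest on one bead formulation. Measure each strand alone by fluorometry at Q and three points either side, then check the mixture by electrophoresis.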